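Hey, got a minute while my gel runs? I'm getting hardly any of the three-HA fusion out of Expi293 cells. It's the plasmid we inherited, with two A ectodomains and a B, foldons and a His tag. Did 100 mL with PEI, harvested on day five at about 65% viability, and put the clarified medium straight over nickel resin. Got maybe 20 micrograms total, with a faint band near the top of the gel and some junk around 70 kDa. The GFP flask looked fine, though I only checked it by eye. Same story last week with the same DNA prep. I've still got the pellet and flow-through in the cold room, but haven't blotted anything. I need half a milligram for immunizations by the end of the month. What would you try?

My bet is that the fusion folds poorly and stays in the cells, with some clipping at the linkers, since 70 kDa is about one glycosylated HA. Run a reducing anti-His blot today on pellet, flow-through and eluate, loading equivalent culture fractions plus a concentrated eluate lane.

If it's mostly in the pellet, try 32 °C from the day after transfection. If it's in the flow-through, you can rescue it, as Expi293 medium can interfere with nickel capture. Exchange into phosphate with 300 mM NaCl at pH 8 and bind overnight to fresh resin. If you see mainly fragments, harvest on day three or four, above 80% viability, and purify cold with protease inhibitors. If there's little anywhere, try anti-HA for a lost tag, then fresh DNA with ExpiFectamine.

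Send that inherited plasmid for whole-plasmid sequencing now, checking the signal peptide, tag frame and repeated foldons, which can recombine.

At this yield you'd need 2.5 liters, so test conditions in 30 mL cultures before scaling. I'd also start getting the three individual HA-foldon constructs ready. If you aren't near 1 mg/L of intact fusion within a week, express those separately and mix them, provided the study doesn't depend on the fusion itself.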